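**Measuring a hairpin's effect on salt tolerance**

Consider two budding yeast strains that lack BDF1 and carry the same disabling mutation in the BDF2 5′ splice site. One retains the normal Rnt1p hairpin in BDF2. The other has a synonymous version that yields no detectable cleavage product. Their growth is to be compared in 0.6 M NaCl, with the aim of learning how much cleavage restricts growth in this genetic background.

The disabled 5′ splice site, shared by both strains, is the detail that settles the design. When that site is functional, the synonymous BDF2 edit needs care. It creates a 3′ splice site that the cell uses, and it rescues less in 0.6 M NaCl than a four-codon deletion at the hairpin tip, probably through extra spliceosome-mediated decay. The deletion is the allele to choose in that setting.

Here, the splicing route cannot operate, because it needs a usable upstream 5′ splice site. With that site disabled, the substitution rescues about as well as the deletion. The control has lost native splicing too, so the only difference between the strains is the hairpin. Comparing the double mutant with unmodified BDF2 would mix two decay routes, but this matched pair avoids that.

Proceed with the two strains as planned. Grow replicate cultures side by side from equal starting densities, and measure the improvement of the synonymous strain over its intact-hairpin control. Report the difference as the effect of cleavage on growth in 0.6 M NaCl with BDF2 splicing switched off.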